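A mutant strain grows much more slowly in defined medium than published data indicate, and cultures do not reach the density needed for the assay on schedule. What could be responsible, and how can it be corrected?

The likeliest cause is a poorly adapted inoculum, followed by a difference from the published medium. Run a growth curve of the mutant and its parent in both defined and rich medium. If both strains underperform in defined medium, look first at the shared medium and conditions.

1. A long lag followed by a normal rate points to the inoculum. Preculture in defined medium and transfer exponentially growing cells at an OD600 of about 0.05 to 0.1. If the preculture will not start from a rich plate, test one passage on defined agar, which may help by separating the change of nutrients from the move to liquid.
2. Slow growth of both strains suggests a medium or incubation fault. Remake the medium with fresh vitamins and trace metals, adding magnesium and sugar after autoclaving. Check pH and temperature, and fill flasks to no more than a fifth for aerobes.
3. Slow growth or an early plateau in the mutant alone suggests a nutrient requirement. Check its genotype and try 0.05% yeast extract. If that helps, test amino acids, vitamins and bases separately, then supply what is missing.
4. Unexpectedly poor mutant growth in rich medium too suggests a changed or incorrect strain. Return to the earliest frozen stock and verify the mutation, or request a fresh isolate.

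If it remains slow, schedule around your measured doubling time by starting earlier or inoculating more heavily. You can also gently concentrate a larger exponential culture if the assay allows, treating the controls identically.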